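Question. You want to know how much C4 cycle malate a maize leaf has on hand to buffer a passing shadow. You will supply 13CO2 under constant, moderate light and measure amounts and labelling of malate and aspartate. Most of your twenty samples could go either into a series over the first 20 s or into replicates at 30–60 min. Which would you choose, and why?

Model answer. A late reading merges all routes to the same signal, and so exaggerates any single one. In light-oxidised amides, for instance, loss of an infrared band overstates hydrogen bonding because radicals also deplete it, probably by associating with neutral molecules. Here, sluggishly labelled malate outside the cycle probably joins the plateau, making it an upper bound that could oversell the cycle's reserve.

I would choose the early series, with four replicates each at 0, 5, 10 and 20 s. Since almost all aspartate is active, I would regress malate's unlabelled percentage on aspartate's, sample by sample. With intercept a, the active amount is total malate × (100 − a)/100. Maize results conflict, so my last four samples would measure the plateau to see whether the estimates really differ.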